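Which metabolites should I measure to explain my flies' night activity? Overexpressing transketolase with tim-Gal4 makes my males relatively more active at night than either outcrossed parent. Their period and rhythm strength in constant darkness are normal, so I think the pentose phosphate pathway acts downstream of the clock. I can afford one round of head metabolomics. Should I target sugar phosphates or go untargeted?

Hold the metabolomics money until you have compared your flies with flies expressing unrelated proteins from the same driver. With tim-Gal4, even an irrelevant protein can change the day/night split and leave free-running rhythms intact. Your parental controls produce no Gal4-driven protein, so your whole phenotype could be unrelated to transketolase's function. More flies or cleaner backgrounds would not rule that out.

Cross the driver to your line, UAS-lacZ, UAS-luciferase and a catalytically impaired transketolase. Keep background and copy number the same, and ideally vector and landing site. Adding the outcrossed driver and all four outcrossed UAS lines gives nine genotypes.

Monitor them together, roughly 32 flies apiece, through five days of light-dark and four or more of constant darkness. For every fly, take mean day activity D and mean night activity N, and compute (D − N)/(D + N). Treat the lighting conditions separately, using subjective day and night in darkness, and also look at D and N themselves.

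First compare lacZ and luciferase with their own parents, which gives the direction and size of the artifact in your hands. Then make the deciding comparison, transketolase directly against each unrelated protein, using ANOVA and Tukey's test. It must differ consistently from both, as well as from its parents. Make sure differences among the UAS-only lines don't account for that.

Your metabolic explanation also needs wild type to differ from the mutant at similar protein levels. Don't economize by running only the mutant, because a shared phenotype could mean residual activity, a binding function or expression burden.

If both tests pass, sugar phosphates are a sensible target. If the unrelated proteins reproduce your shift, you have no evidence of a specific effect for metabolomics to explain. The evidence for this artifact is limited to males with tim-Gal4, and its proposed cause, disturbed protein homeostasis, is untested, but your experiment uses exactly that sex and driver.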